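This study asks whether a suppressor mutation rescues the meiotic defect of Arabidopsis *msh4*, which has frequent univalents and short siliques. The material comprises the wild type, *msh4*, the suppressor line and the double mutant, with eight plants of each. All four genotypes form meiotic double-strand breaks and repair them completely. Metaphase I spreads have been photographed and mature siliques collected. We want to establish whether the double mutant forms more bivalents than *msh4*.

**Choice of stage.** Metaphase I can overstate rescue when a genotype may carry unrepaired breaks, because damaged chromatids can appear whole until sisters separate. Such questions require scoring at anaphase II or later. Repair is complete in all our lines, so there is no breakage to conceal. Their univalents reflect missing crossovers, and metaphase I is the appropriate stage for counting them.

**Scoring.** An observer blind to genotype will record bivalents and univalent pairs in each cell. These should sum to five. Cells with too much overlap to resolve will be excluded before genotypes are revealed.

**Primary analysis.** We will calculate mean bivalents per cell for each plant and compare the double mutant with *msh4*, using plants as replicates. We will report the difference with a 95% confidence interval. The wild type and suppressor line will serve as references.

**Secondary analysis.** Seeds per silique will be averaged by plant and compared in the same way.

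**Interpretation.** A clear increase in bivalents will be accepted as rescue of bivalent formation, without additional second-division scoring.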